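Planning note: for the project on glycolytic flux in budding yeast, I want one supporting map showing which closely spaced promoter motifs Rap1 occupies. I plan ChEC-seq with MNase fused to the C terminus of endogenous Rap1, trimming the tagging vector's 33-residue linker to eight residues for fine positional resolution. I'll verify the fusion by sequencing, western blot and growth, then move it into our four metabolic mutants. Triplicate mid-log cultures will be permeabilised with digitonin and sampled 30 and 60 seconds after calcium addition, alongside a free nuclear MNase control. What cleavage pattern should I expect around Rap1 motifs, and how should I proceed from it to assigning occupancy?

ChEC-seq records DNA ends wherever the tethered MNase can reach exposed DNA. For a working fusion, I would expect a protected motif with cuts in its flanks, possibly asymmetric with motif orientation. Open promoters also attract untargeted cutting, and MNase prefers AT-rich sequence, but the free nuclease control and short digestions largely address those false positives.

Missing cuts are harder to interpret. An empty motif gives none, but so does an occupied motif whose flanks the nuclease cannot reach. Rap1 binds DNA through a central domain, and roughly two hundred further residues, including a folded interaction domain, lie between that and the C terminus. MNase is therefore attached well away from the DNA-binding surface. The intervening sequence might provide enough flexibility, but I cannot assume that an eight-residue linker will reach DNA where a 33-residue one does. Shortening it could weaken or abolish specific cleavage without sharpening anything, or favour a neighbouring stretch of DNA over the bound motif's own flanks.

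Sequencing, western blot and growth would all look normal in that event, because they establish that the fusion is intact and Rap1 functions. Triplicates would reproduce the failure, and the free MNase control would show only that the DNA is cuttable. I could then call occupied sites empty in all four mutants.

That risk of false negatives is serious enough to change the order of work, although how much cleavage would be lost is a guess. I will keep the 33-residue fusion as the default and compare the short version against it in the parental strain before building the mutants, using well-established Rap1 sites at ribosomal protein promoters. I will adopt the short linker only if it retains those sites and gives tighter cuts. With the validated fusion, I will assign occupancy from reproducible early flanking cleavage above free MNase, reporting motifs with overlapping cleavage zones as one occupied cluster, since a cut between them could come from either.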